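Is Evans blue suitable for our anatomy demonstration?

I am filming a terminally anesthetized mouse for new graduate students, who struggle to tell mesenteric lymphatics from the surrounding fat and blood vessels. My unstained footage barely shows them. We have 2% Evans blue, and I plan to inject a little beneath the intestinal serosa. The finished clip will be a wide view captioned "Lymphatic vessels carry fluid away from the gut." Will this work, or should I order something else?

Most people would reach for the Evans blue, and for your film that is the right choice.

Tracer selection becomes tricky when someone needs to assign a short piece of intestine to its own node. At 2%, Evans blue and Chicago blue travel too widely for that, while India ink and graphite remain in the wall without visible drainage. That job calls for 10 µl of Chinese calligraphy ink, which stays confined and reaches the node within seconds.

Your caption, however, makes no claim about which segment feeds which node. If dye moves along the wall and fills neighboring lymphatics, the students simply get more vessels to look at.

Lay out a loop on gauze moistened with warm saline, taking care not to stretch the mesentery. Focus and begin filming, then slide a fine needle just under the serosa, bevel up, and raise a small bleb. Keep rolling for a few minutes as the lymphatics turn blue beside the red blood vessels. You have nothing to order.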